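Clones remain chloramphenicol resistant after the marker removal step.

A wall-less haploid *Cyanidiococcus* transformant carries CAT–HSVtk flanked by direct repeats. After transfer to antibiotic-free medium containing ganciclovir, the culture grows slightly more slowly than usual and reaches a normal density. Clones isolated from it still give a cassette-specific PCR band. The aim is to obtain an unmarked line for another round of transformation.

This pattern arises when cells that retain the cassette keep multiplying and outnumber the rare ones that lose it. Drugs activated by HSVtk do not carry over reliably between cyanidiophycean genera. Ganciclovir is effective in *Galdieria* but only weakly inhibitory in *Cyanidiococcus*, for unknown reasons. Screening more clones is therefore unlikely to help.

Repeat the selection in chloramphenicol-free acidic liquid medium with 10 µg/mL 5-fluoro-2′-deoxyuridine (5-FdU, or floxuridine). Grow the transformant and wild type with and without the drug. On day 7, look for extensive death in the treated transformant and survival of wild type. Retain the collapsed culture, as marker-free cells should grow out near day 21.

Isolate clones and test them with flanking and cassette-specific primers. Also confirm that chloramphenicol sensitivity has returned, because HSVtk mutants can survive without excision.

These conditions derive from one haploid background. For a different strain or medium, test twofold steps around 10 µg/mL. If every dose only slows growth, try another HSVtk substrate before giving up on the marker.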